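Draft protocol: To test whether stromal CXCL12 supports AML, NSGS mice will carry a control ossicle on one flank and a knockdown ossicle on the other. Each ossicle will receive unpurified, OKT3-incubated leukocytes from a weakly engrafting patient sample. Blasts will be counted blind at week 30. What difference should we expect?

Comments: This design asks the host to eliminate antibody-marked cells after placing them in a protected compartment. Such cells probably evade removal more often there than in blood, and their descendants can harm the whole animal.

Patient T cells escaping OKT3 in either ossicle could cause graft-versus-host disease before this slow AML establishes. Both flanks might then be nearly empty of blasts, making CXCL12 look dispensable. The problem appears in some labs and not others, so monitor for it.

1. Treat with 1 µg OKT3 per million cells for 15–30 minutes, and leave unwashed.
2. Give 0.4–1.0 million cells intravenously, which normally seeds ossicles about as well without irradiation.
3. If you need to separate growth from homing, retain local injection but physically deplete T cells first.
4. Check blood CD3 monthly, and count T cells alongside blasts in each ossicle before interpreting any difference.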